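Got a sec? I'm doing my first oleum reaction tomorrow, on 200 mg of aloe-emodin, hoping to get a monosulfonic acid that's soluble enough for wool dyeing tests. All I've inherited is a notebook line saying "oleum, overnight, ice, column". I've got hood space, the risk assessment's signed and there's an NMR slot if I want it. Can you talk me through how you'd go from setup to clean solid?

I'd try 50 mg first and use a C18 column, since sulfonic acids streak badly on silica. These are starting conditions, so keep the rest for a second run.

With the sash low and acid gauntlets on, add the dry solid gradually to 1 mL of roughly 20% oleum in a dry flask cooled in cold water. Use glass and PTFE only, fit a calcium sulfate guard tube and stir at room temperature. Hourly, quench a drop onto ice and check by reversed-phase TLC or HPLC. Go overnight only if starting material remains.

With a colleague nearby, add the mixture dropwise to 20 g of stirred ice, expecting spitting. Sulfonation is reversible, so any di- and trisulfonic acids may settle to the mono, as emodin's do. If you see them, extract with ethyl acetate (keep the aqueous layer), evaporate and stir the unneutralised crude in acetonitrile/hexane at room temperature. Check both layers and any solid at one and three hours. Once they've gone, or if aloe-emodin reappears, evaporate and recombine with the aqueous layer.

The hydroxymethyl group probably forms a sulfate ester, so if that persists, warm the diluted solution at about 60 °C until it clears, again watching for aloe-emodin.

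Cool, filter and load onto a conditioned 10 g C18 cartridge, keeping any solid until identified. Wash with water until the eluate reaches about pH 4, then elute with 10 to 50% methanol. If colour runs straight through, neutralise and reload. Bring the product fractions to pH 5 with sodium bicarbonate, remove the methanol and freeze-dry. The sodium salt suits an acidic dyebath.

Take that NMR slot. In DMSO-d6, look for four aromatic protons instead of five, with the CH2 still near 4.6 ppm.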